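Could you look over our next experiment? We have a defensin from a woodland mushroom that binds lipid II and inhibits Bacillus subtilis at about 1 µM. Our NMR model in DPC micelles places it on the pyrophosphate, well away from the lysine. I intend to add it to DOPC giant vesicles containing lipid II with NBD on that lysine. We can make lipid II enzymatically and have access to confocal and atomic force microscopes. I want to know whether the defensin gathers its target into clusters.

I would change the probe before you start, and put NBD at the distal end of the undecaprenyl tail. Micelles can misrepresent a binding interface, so your model does not establish that the stem is free in a membrane. If the defensin engages it, a lysine dye could give you uniform vesicles even though native lipid II would cluster.

1. Phosphorylate omega-azido undecaprenol, then build azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. This leaves the whole headgroup unmodified.
2. Combine 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave it overnight in the dark at room temperature.
3. Purify the product on DEAE cellulose and quantify it by phosphate assay.
4. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Add them to defensin in 300 mM glucose on BSA-coated slides. Excite at 488 nm and look for patches missing from untreated vesicles.
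5. Confirm assembly by atomic force microscopy on supported bilayers with 1 mol% native lipid II, including bilayers without it.
6. Before relating anything to Bacillus, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, since pure DOPC can support structures that do not form on bacteria. Titrate through 1 µM to see whether assembly starts near the inhibitory concentration.

If you see no patches, try another label position and compare binding to labelled and native lipid II before accepting the result. Even normal binding does not show that a probe allows assembly. The case for tail labelling is qualitative and comes from a single ligand, and a tail dye could disturb a peptide that contacts the tail, so keep step 5 whatever the images show. If patches do appear, they will not by themselves prove oligomerisation or a killing mechanism.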